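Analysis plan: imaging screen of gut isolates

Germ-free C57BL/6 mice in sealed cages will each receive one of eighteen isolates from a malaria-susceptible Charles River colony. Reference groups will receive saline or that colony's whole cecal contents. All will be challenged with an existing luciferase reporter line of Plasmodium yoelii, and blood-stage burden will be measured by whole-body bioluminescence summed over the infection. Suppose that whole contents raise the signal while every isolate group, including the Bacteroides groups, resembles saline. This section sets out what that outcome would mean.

Reporting the eighteen isolates as inactive could discard real contributors. The outcome would show only that none raised burden alone, in germ-free hosts, on this schedule. The whole-contents group does not establish that these mice can respond to a single strain. A Bacteroides isolate can fail in germ-free mice yet raise P. yoelii burden in susceptible-colony mice made resistant with vancomycin, and measuring burden by imaging does not change that. Absent partner bacteria are the probable reason, although dosing, engraftment and immune maturity are other possibilities.

Negative isolates will therefore be recorded as unresolved and retested as follows.

1. Mice from the susceptible colony will drink vancomycin at 0.25 g/L for two weeks, with the water changed weekly. Fecal samples will be checked for depletion of the candidates.

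2. After the drug is stopped, each mouse will receive 200 µL of one isolate by gavage daily for eight days before challenge. Each day's suspension will come from a 10 mL, 48-hour anaerobic culture resuspended in 1 mL of saline.

3. Untreated and vancomycin-only mice from the same colony will be challenged and imaged alongside them. A run will count only if the vancomycin-only signal stays suppressed.

4. Each isolate will be compared with the vancomycin-only group, allowing for cage effects and multiple comparisons. A hit may restore roughly the untreated signal. It will be described as able to contribute, which does not make it the colony's natural driver.

5. To learn whether the recipient matters, one hit or saline will be given to both recipient types on an identical schedule, with strain-specific fecal qPCR several days after the final dose. Low loads confined to nonresponders will point to failed engraftment. Similar loads with different responses will point to community or host context.

Isolates that raise burden in the treated colony will advance regardless of their germ-free result.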